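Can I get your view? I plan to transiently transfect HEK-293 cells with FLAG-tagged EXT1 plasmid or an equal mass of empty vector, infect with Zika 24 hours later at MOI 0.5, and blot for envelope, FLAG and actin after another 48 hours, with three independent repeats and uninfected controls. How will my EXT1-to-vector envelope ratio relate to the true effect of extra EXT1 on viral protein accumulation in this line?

Your ratio should be a fair estimate of the effect of extra EXT1 across the transfected culture. After normalising to actin, a value consistently below one means less envelope accumulation, and a value above one means more.

The thing I'd pause over is the transfection itself, since reagent and foreign DNA can stress cells and alter infection. But to be mistaken for an EXT1 effect, that stress would have to differ between the arms, and yours get the same reagent, DNA mass and timing. HEK-293 cells also respond fairly weakly to cytosolic DNA. Any general effect should shift both envelope signals together and largely cancel, so I wouldn't change the design.

The timing works too, because EXT1 should be expressed when the virus arrives and persist through harvest. These cells usually transfect well, so the minority that miss the plasmid will pull the ratio only somewhat towards one. Confirm the FLAG band, keep the blots in their linear range, and report the ratio with its spread across the three repeats.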